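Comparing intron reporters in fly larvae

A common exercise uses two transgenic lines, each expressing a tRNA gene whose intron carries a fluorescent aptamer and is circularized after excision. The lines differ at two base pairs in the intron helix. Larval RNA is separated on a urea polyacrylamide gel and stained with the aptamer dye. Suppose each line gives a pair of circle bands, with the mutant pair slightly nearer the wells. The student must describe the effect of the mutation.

Band position cannot establish where this intron was cut. Circles may retain structure in urea, so a few substitutions can retard one of unchanged length, and both members of a doublet can carry the same junction. Folding and base modification are the first explanations to consider, though neither has been demonstrated.

Excise each band, reverse transcribe it, amplify with outward-facing primers, and compare the sequenced junction with the corresponding precursor. Added exon bases or missing intron bases indicate moved boundaries. Without those sequences, record slower migration of unknown cause and make no suggestion about cleavage.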